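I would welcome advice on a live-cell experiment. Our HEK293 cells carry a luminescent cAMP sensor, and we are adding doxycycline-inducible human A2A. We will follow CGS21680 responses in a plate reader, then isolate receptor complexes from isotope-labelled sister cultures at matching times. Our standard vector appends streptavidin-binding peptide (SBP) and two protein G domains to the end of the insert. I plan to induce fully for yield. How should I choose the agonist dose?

Change the vector before choosing a dose. With that cassette behind its tail, A2A needs on the order of 20 times more agonist to reach half-maximal cAMP. The defect lies in the fusion protein, so a different promoter or detector will not repair it. Antagonist affinity would look normal, and full induction could hide the weakness by supplying spare receptors.

Place the protein G domains, a TEV site and SBP ahead of the receptor, and restore its stop codon. This arrangement preserves signalling even though the native N-terminus is short and has no signal peptide.

Make an untagged inducible control as well. Adjust doxycycline until antagonist saturation binding gives similar Bmax values, then record whole CGS21680 curves in about three independent lines, staying within the sensor's working range. Look for EC50(tagged)/EC50(untagged) near one, relative to the spread between lines, with similar maxima. Choose your dose from that validated curve and harvest at the same induction level. Check surface expression too, since the isolated complexes will include immature receptor from the endoplasmic reticulum.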